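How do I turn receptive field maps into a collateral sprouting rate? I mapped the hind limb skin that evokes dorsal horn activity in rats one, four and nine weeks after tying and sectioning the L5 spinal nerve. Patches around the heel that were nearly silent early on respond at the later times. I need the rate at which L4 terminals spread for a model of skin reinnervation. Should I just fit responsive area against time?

That slope could mix L4 spread with returning L5 axons. These can bypass the ligature through an inconspicuous translucent bridge and reach the paw in three to four weeks, just when your patches recover. In additional rats at each time, map the skin, sever the stump and all regrowth at the original injury, and map again. Finish by verifying that sciatic stimulation evokes nothing in the L5 dorsal root. Use the second maps to estimate spared territory. Even these do not measure sprouting directly, because they depend on spinal excitability, which re-cutting may alter.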